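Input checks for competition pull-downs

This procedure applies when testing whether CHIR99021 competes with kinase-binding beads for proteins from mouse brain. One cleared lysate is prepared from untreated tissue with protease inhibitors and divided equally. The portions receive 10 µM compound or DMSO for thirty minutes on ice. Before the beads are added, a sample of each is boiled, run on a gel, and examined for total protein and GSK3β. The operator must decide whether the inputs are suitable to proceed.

1. Note when the compound was added. During culture, CHIR99021 can drive GSK3β levels down, with 24 hours at 10 µM being sufficient in SH-SY5Y cells. Unequal totals are then permissible, and phospho-Ser9/total can rise purely through its denominator. Here the compound enters a cold, protease-protected extract after lysis, so no cellular response can alter abundance. Use the standard input check.

2. Load equal volumes and compare the protein stain. Both portions came from one tube, so their lanes should look alike.

3. Require matching total GSK3β. Divide the compound lane's band intensity by that of the DMSO lane, and accept values within your duplicate-lane variation of 1. Unequal starting amounts could otherwise be mistaken for competition.

4. Rerun any mismatch, and prepare fresh portions if it persists. Under these conditions, missing GSK3β suggests a problem with dispensing, precipitation or transfer and should not be excused as a drug response.

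5. Add the beads once the inputs agree. Reduced GSK3β recovery in the compound sample can then be interpreted as competition for binding.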